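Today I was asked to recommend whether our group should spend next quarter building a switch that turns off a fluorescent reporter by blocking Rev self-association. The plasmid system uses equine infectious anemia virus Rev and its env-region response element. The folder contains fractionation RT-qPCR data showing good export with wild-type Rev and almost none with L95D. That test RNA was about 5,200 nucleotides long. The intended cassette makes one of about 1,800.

First I need to repeat the comparison with a mutant that gets into the nucleus. Plain L95D is mislocalized as well as poor at multimerizing, so it would shut down even a cassette that our proposed switch could barely affect.

I also need to test the intended cassette. Reliance on multimers tends to increase with length, and our smaller RNA may be quite tolerant. I'll check that the 1,800 includes retained introns.

My main worry is that multimerization is dispensable, so my first choice is full-length L95D with an SV40 nuclear localization signal (NLS) just before the stop codon. It only partly regains localization, which means I can't interpret a small drop. I'll add E109K, which localizes normally but keeps some self-association, and wild-type Rev with the same NLS if funds allow. I'll find both positions by alignment.

Before measuring export, I'll stain for each protein in our cells and assess self-association by proximity ligation between differently tagged copies. I need a short Rev-dependent control that stays active and a long one that suffers. The old reporter is a candidate for the latter. If both fail, I'll suspect a generally defective protein.

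Then I'll titrate Rev on each transcript, including wild-type and no-Rev conditions, and quantify total, nuclear and cytoplasmic RNA. Ratios alone could hide part of the defect, since retained RNA probably gets degraded.

If our cassette loses clearly more export than the short control, I'll recommend a pilot. If L95D-NLS exports it well, I'll advise against the present design, without claiming that Rev acts alone as a monomer. We could then try lengthening the RNA while preserving its protein product and single functional response element.

The basis for this is only two mutants, mostly overexpressed, and length hasn't been disentangled from inhibitory element number. I'll test any redesign at our working Rev dose.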